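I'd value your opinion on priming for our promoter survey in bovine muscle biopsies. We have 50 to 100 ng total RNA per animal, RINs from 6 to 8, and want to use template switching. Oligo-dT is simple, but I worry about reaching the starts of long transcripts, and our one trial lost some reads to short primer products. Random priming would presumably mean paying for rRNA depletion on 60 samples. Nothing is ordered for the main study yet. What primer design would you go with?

I'd use a tailed random hexamer with template switching, following a published nanoCAGE protocol, and skip rRNA depletion. The method was designed for about 50 ng of total RNA, and its preference for capped ends usually keeps rRNA tolerable. At RINs of 6 to 8, oligo-dT would lose the starts of long transcripts unevenly between animals.

- Keep the protocol's semi-suppressive PCR tails, which make short products fold up and amplify poorly.
- Order the switching oligo with a 5′ biotin to limit concatemers, plus a UMI and a spacer to reduce strand invasion.
- Use 50 ng from every animal, and set PCR cycles by qPCR.
- Clean up with about 0.8× beads, repeating if short products remain.

Before ordering for all 60, pilot one RIN 6 and one RIN 8 sample at the published primer concentration and a quarter of it, with a no-RNA control. Half a million reads each will show the rRNA, primer product and promoter fractions. Check the starts of titin and nebulin as a demanding test of reach.

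Even 30% rRNA is usually cheaper to sequence through than to deplete. If it exceeds about half, try Terminator exonuclease or pseudo-random primers selected to avoid rRNA. I'd choose oligo-dT only if you needed to link starts to full-length isoforms.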